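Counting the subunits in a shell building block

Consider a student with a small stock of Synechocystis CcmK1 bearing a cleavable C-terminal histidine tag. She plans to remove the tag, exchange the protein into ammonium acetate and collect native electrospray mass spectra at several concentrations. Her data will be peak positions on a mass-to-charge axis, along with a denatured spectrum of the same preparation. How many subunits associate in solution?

Begin with what the signal requires. Removing this tag matters when CcmK1 must assemble on mica, where the tag helps anchor it. There, cleavage brings a need for magnesium and roughly eightfold more protein, and gives flat sheets in place of dished ones. This student's complexes are sprayed from solution and need no surface anchor, so cleavage is appropriate.

Electrospray gives a complex of mass M some number z of extra protons, each of mass p = 1.007 Da. Its peak therefore appears at

x = (M + zp)/z, so that M = z(x − p).

Different copies acquire different charges, producing a series of peaks. Take two neighbours in one series, with x₁ greater than x₂. Their charges are z and z + 1, and they share one mass, so

z(x₁ − p) = (z + 1)(x₂ − p).

Rearranging gives

z = (x₂ − p)/(x₁ − x₂).

If one cleaved chain has mass m, the subunit count is n = M/m. The procedure follows from these relations.

1. Cleave the tag, then separate the product from protease, free tag and uncut protein. Leftover tagged chains would give complexes of mixed mass.
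2. Obtain m from the denatured spectrum, and confirm that it matches the expected cleaved chain.
3. Exchange the native sample into ammonium acetate, since nonvolatile salts broaden peaks.
4. Record spectra with gentle source settings to preserve noncovalent contacts.
5. Calculate z from adjacent peaks, round to the nearest integer, and average M across the series.
6. Divide by m. A hexamer gives a value near six, with retained solvent or salt adding a slight excess.
7. Repeat at lower concentrations, because crowded droplets can create nonspecific oligomers.

She should cleave as planned and report the subunit count together with the concentrations over which it holds.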